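Can one signal contain two substances? In capillary electrophoresis, free plasmid DNA can travel with the lipid particles meant to enclose it. An analyst who integrates the merged peak as free DNA counts the particles too, and gets too much.

Likewise, attachment of the protein LC3B to lipid produces a fast gel band, but a soluble reaction intermediate can run there as well. Measuring the whole band exaggerates attachment. In both cases, equal mobility conceals a mixture.

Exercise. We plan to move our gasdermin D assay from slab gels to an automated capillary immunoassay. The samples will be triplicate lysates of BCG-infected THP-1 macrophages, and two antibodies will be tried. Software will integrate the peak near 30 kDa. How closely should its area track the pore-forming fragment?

Solution. The integration window corresponds to the merged peak or fast band, so any neighbouring fragment will inflate the result. On gels, mycobacteria-infected THP-1 lysates can show two bands here. Two antibodies recognise both, yet only the upper matches the pore-forming fragment. If the instrument merges equally strong signals, it will report double the true value.

Its resolution must therefore be checked. Prepare a THP-1 reference with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run reference and samples both in capillaries and on a long 12% gel. If the gel resolves a pair that the capillary merges, keep the gel and measure only the band matching the reference.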